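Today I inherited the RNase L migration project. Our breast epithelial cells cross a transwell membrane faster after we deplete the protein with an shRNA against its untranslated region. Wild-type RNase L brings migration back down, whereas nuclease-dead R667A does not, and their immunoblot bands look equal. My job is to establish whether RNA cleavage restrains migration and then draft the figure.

R667A could have altered conformation or partner binding, which equal bands cannot exclude, and another active-site mutant might share that defect. I need a different route to inactivity. I will add Y312A, a single substitution that impairs binding of the activator 2-5A, plus residues 1–335, which lack the nuclease domain. At matched expression, I will measure migration and ribosomal RNA cleavage after 2-5A transfection. One inactive variant that rescues would argue that cleavage is dispensable, despite R667A. Since Y312A might retain weak activity, I will seek confirmation with the fragment in knockout cells. For now, the question is unresolved.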